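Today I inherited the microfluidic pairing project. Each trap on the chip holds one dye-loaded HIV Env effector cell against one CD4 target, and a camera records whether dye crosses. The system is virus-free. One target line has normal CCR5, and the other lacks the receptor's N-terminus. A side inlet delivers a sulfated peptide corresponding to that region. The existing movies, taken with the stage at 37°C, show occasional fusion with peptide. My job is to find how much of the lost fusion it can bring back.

The usual run pairs cells and perfuses peptide at 37°C, and its flaw is that Env probably inactivates before it can finish engaging the truncated receptor. I could come out severalfold low. Parking the pairs in cool buffer and opening the peptide inlet shortly before heating would save reagent but fix nothing. Although peptide binds fast, the following step appears to take hours and to proceed only with peptide bound. It has to be there for the entire wait.

First, I will find the warmest stage setting at which each line stays unfused, testing the truncated line with peptide too. I expect roughly 27°C for that line and 18°C for normal CCR5. That means separate runs, since sharing an 18°C stage would leave the truncated receptor poorly engaged.

Second, I will put 200 μM peptide in both the loading medium and the perfusate, so that pairs have it from first contact.

Third, I will hold the pairs for two hours at their own arrest temperature, then raise the stage to 37°C for two hours with peptide still flowing, and image. Truncated targets without peptide get the same temperatures as those with it.

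Fourth, I will calculate F as fused pairs over all pairs in contact, fused or not. Percent rescue is 100 × [F(truncated with peptide) − F(truncated alone)] / F(normal).

Fifth come the controls. One channel gets saturating gp41 inhibitor just before heating, and appreciable dye transfer there would mean my arrest leaked. I will also stain both lines for surface coreceptor, since even a twofold mismatch can strongly alter assembly.

Finally, the timing rests on a single Env, and mine may gain less. I will check with a straight 37°C run and a channel given peptide for only the final 30 minutes of the hold, then try longer holds until rescue stops rising. My report will describe what the peptide can restore under favorable conditions, without claiming that efficiency at body temperature.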